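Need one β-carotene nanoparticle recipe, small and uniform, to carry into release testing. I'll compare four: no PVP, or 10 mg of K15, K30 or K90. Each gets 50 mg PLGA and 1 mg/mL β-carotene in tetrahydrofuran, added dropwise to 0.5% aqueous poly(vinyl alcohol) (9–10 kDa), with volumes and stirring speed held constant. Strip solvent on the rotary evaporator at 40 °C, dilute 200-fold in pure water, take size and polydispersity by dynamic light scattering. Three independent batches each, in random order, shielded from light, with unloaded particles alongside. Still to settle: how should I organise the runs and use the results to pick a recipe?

Your ranking depends on hydrodynamic size, which includes any hydrated polymer coat. That probably adds a few to perhaps twenty nanometres on particles of roughly 100–300 nm, so it could reorder a near tie but is unlikely to hide a clear winner. After 200-fold dilution, PVA is at most about 0.0025%, and free polymer will barely affect viscosity, even with K90.

Scattering also overweights aggregates and stray β-carotene crystals. Here that mostly helps you, because a recipe producing them should lose on uniformity. A large population absent from the matching blanks would point to the carotene.

Your comparison should work as planned. Run three blocks, each containing a fresh batch of all four recipes and their blanks in random order. Start from fully dissolved ingredients, and fix the drip rate, evaporation pressure and time, final volume and delay before measurement. Measure unfiltered at 25 °C, averaging three readings per batch. Reject recipes with sediment, a recurring second peak or polydispersity above about 0.2, then take the smallest mean Z-average among the loaded recipes remaining. If differences fall within batch scatter, prefer lower polydispersity, then the simpler recipe. Measure the winner's encapsulated β-carotene as your baseline for release testing.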